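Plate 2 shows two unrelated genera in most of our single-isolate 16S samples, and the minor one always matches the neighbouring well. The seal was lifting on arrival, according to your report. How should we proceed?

Treat plate 2 as cross-contaminated and resubmit it from fresh material. A lifting seal and a minor sequence that matches the neighbouring well point strongly to leakage in transit, so your cultures are probably fine. Resequencing from the same plate would only reproduce the mixture.

1. Ask for the plate to be held, along with the arrival photographs or notes, per-well read counts and control results. Raise the cost of a repeat at the same time, quoting the seal observation.
2. Map the minor sequences onto the plate layout. Contamination concentrated where the seal lifted supports leakage. A consistent direction along rows or columns suggests pipetting carryover, either during loading or library preparation. If it follows shared barcodes, ask for the demultiplexing to be checked.
3. Streak a few of the worst affected isolates from their original stocks. If you kept DNA that never entered the plate, Sanger sequence a few of those too. Clean results put the problem downstream of your stocks, while mixed ones mean repurifying from single colonies.
4. Prepare the replacement from original tubes or fresh colonies, including the samples that looked clean, since contamination between close relatives is easy to miss. Scatter three or four blank wells across the plate.
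5. Use tight strip caps or a heat seal, spin down, and ship frozen on dry ice in rigid packaging. If you use adhesive foil, choose one rated for freezing and press it firmly around every well. Individual screw-cap tubes are safest for small numbers.

In the meantime, the dominant sequence is reasonable as a provisional identification where it greatly outnumbers the other and fits the colony morphology. Don't deposit sequences or make purity claims from this run, and disregard wells with similar proportions of both genera.

If the repeat is still mixed despite an intact seal, send a few of the same samples in individual tubes to separate plate loading from processing at the facility.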